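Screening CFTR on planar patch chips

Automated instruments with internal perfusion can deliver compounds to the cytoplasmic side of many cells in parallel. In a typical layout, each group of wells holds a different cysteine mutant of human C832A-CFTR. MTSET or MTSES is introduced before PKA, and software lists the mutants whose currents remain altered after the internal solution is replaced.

Reserve wells on every chip for C832A lacking any introduced cysteine. Internal delivery reaches the same channel surface as inside-out perfusion, so anticipate a sustained near-tripling with MTSET in these wells too. Default scoring could consequently list every construct. Compute each well's treated-to-baseline ratio after leak correction, and flag only mutants significantly above the C832A wells. Real responders may exceed them severalfold. Omit MTSES from screening, because 50 µM can irreversibly remove much of the background current. Findings vary among laboratories, so confirm both effects on your instrument.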